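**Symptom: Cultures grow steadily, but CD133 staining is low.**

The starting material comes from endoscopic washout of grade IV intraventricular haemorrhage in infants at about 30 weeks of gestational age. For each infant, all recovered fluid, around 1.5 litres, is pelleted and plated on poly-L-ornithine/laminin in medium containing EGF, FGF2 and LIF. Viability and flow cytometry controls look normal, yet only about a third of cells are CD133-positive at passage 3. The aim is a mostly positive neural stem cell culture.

**Remedy:** At the next operation, reserve the bloody cerebrospinal fluid withdrawn before irrigation as the sole source for your main culture.

1. Request gentle aspiration into a 50 mL syringe on the outflow channel, and have it capped and labelled before the Ringer's solution runs.
2. Pellet its contents without delay at 370 × g for 10 minutes.
3. Plate in your complete medium, erythrocytes included, and feed after 24–48 hours.
4. Give any retained washout its own flask.
5. Reseed at 12,000 cells/cm² at each split, and repeat the staining at passage 3.

**Likely cause:** Pelleting everything mixes the better source with a poorer one. Undiluted fluid typically produces cultures approaching two-thirds CD133-positive, whereas washout produces nearer a quarter. Stem cell medium does not even this out. Shed germinal zone cells may leave mainly with the first draw, although that explanation is untested.

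**Verification:** Donors vary widely and supporting data are sparse, so compare the two flasks from each infant. For cultures already mixed, try magnetic CD133 sorting.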